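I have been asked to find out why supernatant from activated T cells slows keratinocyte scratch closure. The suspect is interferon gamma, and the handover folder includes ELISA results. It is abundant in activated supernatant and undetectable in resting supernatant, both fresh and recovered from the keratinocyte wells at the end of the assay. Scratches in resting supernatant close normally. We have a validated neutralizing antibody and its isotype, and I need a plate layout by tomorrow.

The standard test is one saturating dose of antibody, and its weakness is that it removes the normal supply of a factor along with the excess. If that supply supports migration, as CXCL8 and CCL2 seem to in trophoblasts, fully blocked cells remain slow and the factor gets wrongly cleared. I would then need a fine titration to land near the control level.

Here, though, the control level is effectively zero. The resting supernatant has no detectable interferon gamma even after sitting on the keratinocytes, and those scratches close well. Blocking all of it simply returns that signal to where it is in my controls, so I will saturate.

I will choose a dose that covers the highest ELISA value with room to spare. Each supernatant gets antibody wells and isotype wells at equal IgG, repeated across donors. If closure in activated supernatant rises toward that in resting supernatant with isotype, interferon gamma contributes. Any deficit left after complete neutralization will send me looking at other T cell products.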